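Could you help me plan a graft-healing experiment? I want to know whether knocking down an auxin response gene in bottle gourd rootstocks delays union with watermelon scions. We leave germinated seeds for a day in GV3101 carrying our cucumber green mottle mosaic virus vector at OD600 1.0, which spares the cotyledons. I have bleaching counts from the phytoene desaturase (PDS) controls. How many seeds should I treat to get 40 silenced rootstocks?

Most people would divide 40 by the current bleaching rate and order that many seeds. Fix the inoculum first, though. OD600 1.0 is a leaf infiltration density, and in a day-long soak it can cost you roughly three quarters of the silenced plants you could have had.

Resuspend the bacteria in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, and dilute to OD600 0.4. For 100 mL from a stock at 2.0, mix 20 mL of stock with 80 mL of buffer. Soak for one day and sow, without vacuum or surfactant.

The evidence for that exact optimum is limited, so run replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0, each with a matching empty-vector control. Record survival and score true-leaf bleaching at about three weeks. Choose the density giving the most usable silenced seedlings per seed treated.

Now divide 40 by that yield and add a margin for handling losses. Before interpreting healing, confirm target knockdown by RT-qPCR in hypocotyls at grafting age, since bleaching frequency does not measure knockdown strength.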